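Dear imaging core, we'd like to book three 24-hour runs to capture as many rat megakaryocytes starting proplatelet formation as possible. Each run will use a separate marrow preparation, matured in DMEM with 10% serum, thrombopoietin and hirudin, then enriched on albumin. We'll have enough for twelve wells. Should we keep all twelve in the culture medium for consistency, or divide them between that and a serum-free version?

Thanks for the details. Your first option assumes that what suits the growing cell also suits its final transformation. That can fail when the transformation happens in just one part of the cell cycle, because continued encouragement to grow carries cells past that window.

For mouse megakaryocytes the window is G1. They need repeated cycles to mature, but once they are enriched, withdrawing serum can increase proplatelet formation over the following day, probably by holding them in that phase. Mouse marrow cells can show this gain without hirudin, which they normally need in serum. If rat cells behave similarly, twelve serum wells would give you fewer events for the same microscope time.

We recommend dividing the plate. The mouse results are inconsistent across labs and we can only suspect a benefit in rat, so you need the direct comparison.

Please mature everything in serum as planned, because early arrest could restrict polyploidization. Directly after the gradient, gently wash half the cells without serum and resuspend them in warm, serum-free DMEM. Seed six wells per medium at equal density and thrombopoietin concentration, and we'll image hourly. Check survival and absolute numbers of cells with beaded extensions, and move later bookings to serum-free medium if it wins across the three preparations.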